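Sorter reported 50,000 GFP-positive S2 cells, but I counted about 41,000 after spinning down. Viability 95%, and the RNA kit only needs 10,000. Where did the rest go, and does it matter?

It doesn't matter. You recovered 82%, which is good after a sort and a spin, and you have about four times what the kit needs, with excellent viability.

Most of the missing cells probably stayed on the tube wall or left with the supernatant. The sorter also reports the events it tried to deflect, and a few of those never reach the liquid. Some of the gap may simply be counting error, since a haemocytometer count of 100 cells is uncertain by about 10%. None of these losses is likely to bias the expression profile.

Go ahead and lyse them all, provided that's within the kit's upper limit. If cells are ever scarce, coat the collection tube with BSA or serum, or skip the spin by sorting straight into lysis buffer, keeping the sorted volume within the dilution the kit allows.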